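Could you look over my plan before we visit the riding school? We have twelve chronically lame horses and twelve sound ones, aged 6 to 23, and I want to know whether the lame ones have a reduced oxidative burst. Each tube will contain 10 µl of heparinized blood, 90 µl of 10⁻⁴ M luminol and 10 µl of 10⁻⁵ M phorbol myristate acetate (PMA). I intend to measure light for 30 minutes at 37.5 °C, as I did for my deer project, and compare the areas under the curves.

Change the duration to at least 90 minutes before anything else. Your mixture contains about 0.9 µM PMA, at which horse blood reaches its peak after roughly 50–60 minutes. Deer get there in 10–15. Your areas would cover just the upslope, leaving you unable to tell a reduced burst from a late one.

1. Run three or four horses beforehand, because evidence for that timing is limited. Add time if their brightest readings are among the last.
2. Start tubes within half an hour of collection, each alongside a control with buffer replacing PMA. Keep them warm and dark, and read them every 5 minutes.
3. Count neutrophils from the same draw and divide every reading by that count, so cell numbers don't pass for activity.
4. Commit now to a mixed model of the full curves, with a random intercept for horse and autoregressive errors. Assess age as a covariate by AIC or BIC. Treat area and peak height as secondary, largely overlapping summaries.

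Be cautious about attributing any difference to stress, as that link remains preliminary.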